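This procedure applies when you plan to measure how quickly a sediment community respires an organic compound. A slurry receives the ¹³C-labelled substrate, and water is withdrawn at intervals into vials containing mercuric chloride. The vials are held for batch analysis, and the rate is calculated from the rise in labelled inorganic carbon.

1. Confirm that every vial is dosed and mixed. Seagrass slurry samples containing labelled sucrose sometimes appear metabolically active despite nominally heavy poisoning, and other systems cannot be presumed exempt.
2. Immediately freeze a matching aliquot at −20 °C at each sampling, zero included. This preserves an independent record.
3. Measure its remaining substrate, counting every labelled atom. The label lost caps what the incubation could have respired. This cross-check is in use, though its advantage over poisoning alone is unmeasured.
4. Reject and report vials whose above-background inorganic ¹³C exceeds that cap beyond measurement error.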